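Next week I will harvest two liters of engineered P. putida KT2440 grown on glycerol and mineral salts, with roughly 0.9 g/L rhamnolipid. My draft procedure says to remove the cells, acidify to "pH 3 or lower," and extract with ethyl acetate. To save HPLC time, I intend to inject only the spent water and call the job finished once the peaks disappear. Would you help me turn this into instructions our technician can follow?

Two changes matter most. Replace "pH 3 or lower" with "pH 3.0," and put the organic phase on your injection list. With either too much or too little acid, a probably proteinaceous layer builds up between the phases. Your aqueous peaks could all but vanish while only half the product, or less, reaches the solvent.

Give your technician these instructions.

1. Measure the supernatant volume and set aside a sample.
2. Titrate a 100 mL portion to pH 3.0 with HCl, reversing any overshoot with NaOH.
3. Mix with 20 mL of ethyl acetate for half an hour at room temperature and around 250 rpm.
4. Centrifuge, note the volume of each liquid, and draw off the clear top layer. Save any material at the boundary.
5. Assay the original sample and both liquids. Divide the milligrams in the solvent by the milligrams in the starting portion to obtain recovery.

Process the remainder if recovery is high. Support for this pH comes from a single culture system, so if recovery disappoints, first try pH 2, 3, 4 and 5 in triplicate.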